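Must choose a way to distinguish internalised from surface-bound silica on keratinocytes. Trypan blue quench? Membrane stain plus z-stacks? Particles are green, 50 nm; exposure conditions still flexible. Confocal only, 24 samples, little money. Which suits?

I'd use a membrane stain plus z-stacks. You can fix all 24 samples together and image when convenient, whereas trypan quenching needs live cells imaged promptly, because the dye enters fixed ones. The limitation is axial resolution of roughly 600 nm, so particles near the membrane will be ambiguous, especially at a keratinocyte's thin edges.

1. Grow cells to about 60 to 70% confluence on #1.5 glass. Pilot 10 and 25 µg/mL for 4 hours, checking cell health. Use 10% serum if your cells normally grow in it, as HaCaT do. Without serum, silica is harsher and can form bright surface clumps that swamp internal puncta, even when DLS looks fine, so judge dispersion from the pilot images. Serum can differentiate primary keratinocytes, so keep those in their usual medium. If clumps appear, lower the dose or try precoating the particles in serum, then image again to see whether it helped.
2. Wash three times and chase for an hour in particle-free medium. This moves internalised particles towards the nucleus, where they are easier to score. Skip the chase if early uptake is your question.
3. Fix in 4% methanol-free formaldehyde for 15 minutes. Stain with far-red wheat germ agglutinin at 5 µg/mL in HBSS for 10 minutes, without permeabilising, so that it outlines the surface. Add Hoechst and use a non-setting mountant to avoid flattening the cells.
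4. Acquire channels sequentially with a 60× or 63× oil objective, a 1 Airy unit pinhole, roughly 80 nm pixels and 0.25 µm steps. Keep settings identical throughout.
5. Score 20 to 30 cells per sample in Fiji's orthogonal views, ideally blinded. Classify signal as inside, surface-associated or ambiguous, requiring about 0.5 µm clearance from the membrane for inside. Report intensity or puncta per cell, since one spot may contain many particles.

Include untreated cells to set your threshold, and a control exposed at 4 °C, washed cold and fixed without a chase. The cold control should score almost entirely as surface-associated, which tells you how often you wrongly call particles internal. Run it before committing all 24 samples.

Trypan blue is the better choice if the cells prove too flat or you need early time points. Image live before and within minutes of adding about 0.1% dye. First confirm that it quenches your particles on bare glass, because fluorophores buried in silica can be shielded and would falsely appear internalised.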